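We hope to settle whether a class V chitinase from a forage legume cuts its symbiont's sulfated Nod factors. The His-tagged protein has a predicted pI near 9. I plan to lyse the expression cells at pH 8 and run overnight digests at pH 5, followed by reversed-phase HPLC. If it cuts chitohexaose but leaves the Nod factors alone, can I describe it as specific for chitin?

Your pairing of pH 8 lysis with a pH 5 digest catches my eye. MtCHIT5b, another class V enzyme with a similar pI, can look chitin-specific that way although it cleaves Nod factors. Extraction near the pI, later handling, the acidic buffer and plain slowness are all conceivable reasons.

Process half your cells as intended. Lyse and elute the remainder at pH 7.5, add a volume of glycerol to the eluate at once, neutralise to pH 7.0 and assay without storing. Put each preparation, at 0.25 µg/mL, with 60 µM Nod factor for 12 hours at 37 °C, in both pH 5 acetate and pH 7 phosphate. Carry empty-vector and chitohexaose controls through, and confirm product masses.

I would come round to your description if all four combinations stayed blank, even with more enzyme and other Nod factors, while a known hydrolase such as MtNFH1 gave products. Equally good cleavage by your method would persuade me to keep it. Until you have the comparison, leave the specificity claim out.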